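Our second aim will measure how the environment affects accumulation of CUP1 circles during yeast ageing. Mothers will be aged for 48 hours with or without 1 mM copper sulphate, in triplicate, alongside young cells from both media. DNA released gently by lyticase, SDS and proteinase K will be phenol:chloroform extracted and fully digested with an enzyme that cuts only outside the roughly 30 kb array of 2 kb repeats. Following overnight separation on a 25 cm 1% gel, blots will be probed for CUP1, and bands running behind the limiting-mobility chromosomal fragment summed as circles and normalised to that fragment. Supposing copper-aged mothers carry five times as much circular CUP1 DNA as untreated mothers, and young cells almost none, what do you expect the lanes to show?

An enzyme that cuts only outside the array releases chromosomal CUP1 as one fragment of roughly 30 kb, while leaving circles made of repeats intact. In a 1% gel, long linear molecules travel together at limiting mobility. Large or relaxed circles are hindered more strongly and can run behind them, at positions set by size and topology.

Could the slow bands instead be abnormally migrating chromosomal DNA? Greater length would not do it, since longer linear fragments also run at limiting mobility. Retardation would require bound protein, branching or trapping. Proteinase K, phenol extraction and complete digestion leave little scope for bound protein or trapping, while branched replication intermediates are scarce and tend to smear. The young samples also carry the same array through the same preparation, so a general migration artefact would appear in their lanes. This is not a credible source of a strong, discrete, age-dependent set of bands.

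Every lane should therefore show a strong chromosomal band. Young cells from either medium should have almost nothing behind it. Untreated mothers should show faint slow bands representing different circle sizes and forms, and copper-aged mothers should show those bands much more strongly. For a similar distribution of circle sizes, their summed signal relative to the chromosomal fragment should be about five times that of untreated mothers. The assay suits the aim.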